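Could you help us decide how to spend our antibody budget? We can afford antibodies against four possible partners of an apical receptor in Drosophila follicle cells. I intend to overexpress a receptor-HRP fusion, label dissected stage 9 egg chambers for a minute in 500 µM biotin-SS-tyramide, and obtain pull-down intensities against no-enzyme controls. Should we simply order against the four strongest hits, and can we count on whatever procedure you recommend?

Change the labelling before ranking anything. With an apical follicle cell bait, your recipe chiefly marks the basement membrane, even when control images are empty. You could spend the budget on matrix proteins from the opposite side of the cell.

Soak the chambers in 10 µM biotin-SS-tyramide for 30 minutes, react with 1 mM hydrogen peroxide for one minute, and quench. Alternatively, stay at 500 µM and stop at 15 seconds. Stain some for receptor and biotin, and take unsaturated stacks through the epithelium, including no-enzyme and no-substrate samples. You want clean controls and mostly apical biotin. If basal label still dominates, reduce the reaction further or look for stray HRP.

Can you count on it? Not for delivering four true partners. Both adjustments are known to bring label back to overexpressed apical baits in this tissue, at confocal resolution. Their effects on protein recovery and hit-list specificity are not established. Confirm the localisation, check recovery with a small pull-down, and choose your antibodies from samples labelled that way.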